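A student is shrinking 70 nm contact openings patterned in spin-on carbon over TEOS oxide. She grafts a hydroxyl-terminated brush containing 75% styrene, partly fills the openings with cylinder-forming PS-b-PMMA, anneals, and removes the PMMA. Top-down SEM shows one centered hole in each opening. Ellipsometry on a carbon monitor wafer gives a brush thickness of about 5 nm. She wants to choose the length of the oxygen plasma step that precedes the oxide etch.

**1. Is 5 nm the thickness she must clear?**

It may be about ten times too small. A styrene-rich brush can make carbon PS-wetting yet leave TEOS PMMA-wetting. PMMA blocks then coat the floor, their attached PS blocks pile up above, and the cylinder stops on a PS plug that top-down images can miss.

**2. How can she tell whether to expect this?**

She should anneal lamellar PS-b-PMMA, 1.25 periods thick, on bare and brushed coupons of both materials, then inspect them optically. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Bare oxide provides a PMMA-wetting reference, since hot anneals make the free surface nearly neutral. Islands on brushed carbon together with holes on brushed TEOS predict a plug.

**3. How should she set the time?**

Plug thickness depends on geometry, fill and grafting, so she should measure it by cross-sectional TEM after PMMA removal. She then divides by the in-hole rate of her directional oxygen etch, adds overetch, and confirms that enough mask will survive.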